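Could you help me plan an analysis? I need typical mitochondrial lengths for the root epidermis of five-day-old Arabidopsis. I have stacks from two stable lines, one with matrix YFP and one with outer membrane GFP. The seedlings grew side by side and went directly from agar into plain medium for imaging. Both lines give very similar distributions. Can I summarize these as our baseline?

Yes, you can. Baseline lengths become suspect when they come from tissue stained with MitoTracker Red, which can make mitochondria appear longer. Your seedlings carry encoded markers and went into plain medium, so that concern does not apply.

Proceed with the ordinary analysis. Segment the stacks consistently, take the median length for each seedling, and report the mean of those medians for each line with a confidence interval across seedlings. State the root zone and growth lighting. The agreement between your differently targeted markers already supports using these values.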